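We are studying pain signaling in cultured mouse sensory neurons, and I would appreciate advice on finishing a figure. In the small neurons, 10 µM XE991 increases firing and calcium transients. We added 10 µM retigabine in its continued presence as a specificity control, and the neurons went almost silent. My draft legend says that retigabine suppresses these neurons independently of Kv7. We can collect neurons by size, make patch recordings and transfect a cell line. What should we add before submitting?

The essential addition is a measurement of Kv7 current in those small neurons while XE991 is present. Your legend assumes that none remains, yet extra firing shows only that some was lost. Your dose takes away just half or so of the current carried by Kv7.5-containing channels, and retigabine can more than replace the loss. By contrast, it does little for Kv7.4 under the same block.

First, collect the small neurons and profile their Kv7 subunits by quantitative PCR. Confirm the proteins by immunostaining, remembering that signals from different antibodies are not quantitatively comparable. If sensitive subunits such as Kv7.2 and Kv7.3 dominate without Kv7.5, expect little rescue.

Second, calculate the unblocked share, u = 1/(1 + concentration/IC50), taking about 60 µM for Kv7.5 and 1–5 µM for the other subunits. This can overestimate the Kv7.5 remainder, so measured inhibition takes priority.

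Third, multiply that share by retigabine's fold enhancement near the voltage where firing begins. A product of around one or more predicts reversal through Kv7. For example, doubling a remaining half restores the whole.

Fourth, voltage clamp the neurons in vehicle (Iv), blocker (Ix) and blocker plus opener (Ir). Plot recovery as (Ir − Ix)/(Iv − Ix), marking one as full rescue. Repeat in your cell line with Kv7.4 and with Kv7.3/7.5, since Kv7.5 gives poor expression by itself.

Fifth, pair voltage recordings with calcium imaging while increasing XE991. Rescue predicts repolarization as firing ends, with less silencing as block nears completion. If silencing persists when you have shown that almost no Kv7 current remains, your legend has support, and other targets such as calcium channels deserve testing.

Not every laboratory sees the same pattern, and rescue in transfected heteromers at −20 mV may not carry over to neurons. Check it in yours, and allow that both mechanisms could contribute.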